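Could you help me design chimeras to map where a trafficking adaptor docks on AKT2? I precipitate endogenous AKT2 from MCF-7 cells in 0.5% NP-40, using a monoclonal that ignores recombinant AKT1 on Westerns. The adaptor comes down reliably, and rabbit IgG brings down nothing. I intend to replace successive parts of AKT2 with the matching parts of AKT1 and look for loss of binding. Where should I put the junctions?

Those swaps will only be informative if AKT1 fails to associate with the adaptor, and you have not yet shown that. An antibody that ignores denatured AKT1 can still precipitate the folded protein with its partners, while IgG stays blank.

Before cloning, do the following.

1. Compare the antibody's target region across the AKT family, and obtain selective blotting antibodies for AKT1 and, if plausible, AKT3.
2. Probe input, IgG and IP for the adaptor and each kinase on duplicate membranes. Include relatives invisible in the input, since beads concentrate them.
3. Repeat the identical pulldown in AKT2-knockout cells. This is the deciding experiment, and siRNA leaves too much doubt about residual bait. Compare AKT1 between inputs, because a compensatory rise would exaggerate cross-capture.

If the knockout input contains AKT1 and the adaptor but its IP contains neither, recovery depends on AKT2. If both come down above IgG, the isoform is unresolved. Then pull down tagged AKT1 and AKT2 separately at comparable expression, as you need these parent constructs anyway. Choose junctions at domain boundaries only if the parents differ.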